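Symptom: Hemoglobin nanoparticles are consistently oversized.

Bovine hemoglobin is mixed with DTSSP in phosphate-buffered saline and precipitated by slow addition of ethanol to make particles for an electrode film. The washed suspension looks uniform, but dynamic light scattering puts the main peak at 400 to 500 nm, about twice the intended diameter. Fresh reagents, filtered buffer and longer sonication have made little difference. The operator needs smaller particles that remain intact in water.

Likely cause: The crosslinker is present while the particles assemble. Ethanol crowds the protein, and DTSSP is thought to lock in contacts that would otherwise break. Adding more to stop growth can therefore increase the diameter, and sonication will not undo covalent links.

Remedy: Postpone crosslinking until the particles are back in aqueous buffer.

1. Start with 1 mL of protein, about 3 mg/mL, in saline phosphate buffer containing no DTSSP.
2. Stir at 600 rpm at room temperature and deliver 4 mL of absolute ethanol over four minutes.
3. Harvest at 15,000 × g for 15 minutes.
4. Resuspend by sonication in 1 mL of buffer free of Tris, glycine and other amines.
5. Introduce DTSSP at a final 5 mM and keep stirring for an hour at 4 °C.
6. Stop the reaction with a 15-minute incubation in 30 mM Tris, pH 7.4.
7. Recover the product at 20,000 × g for 30 minutes at 4 °C and sonicate it into storage buffer.

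Verification: The dose effect is known from only one small tetramer, and lysine content, pH or concentration may alter it. Run the old and new procedures in replicate and compare their distributions in one aqueous buffer. Use electron microscopy to tell large single particles from clusters. Confirm by reducing gel that the product comes apart into subunits.

If yield falls: Assay the pellet and supernatant from step 7. A large soluble fraction suggests that the cores dissolved before fixation. In that case, titrate a little DTSSP back into step 1 and keep the lowest amount that preserves them.

If size stays high: Try one ethanol ratio on either side of 4:1. Expect only a modest change unless the mixture is close to its precipitation threshold.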